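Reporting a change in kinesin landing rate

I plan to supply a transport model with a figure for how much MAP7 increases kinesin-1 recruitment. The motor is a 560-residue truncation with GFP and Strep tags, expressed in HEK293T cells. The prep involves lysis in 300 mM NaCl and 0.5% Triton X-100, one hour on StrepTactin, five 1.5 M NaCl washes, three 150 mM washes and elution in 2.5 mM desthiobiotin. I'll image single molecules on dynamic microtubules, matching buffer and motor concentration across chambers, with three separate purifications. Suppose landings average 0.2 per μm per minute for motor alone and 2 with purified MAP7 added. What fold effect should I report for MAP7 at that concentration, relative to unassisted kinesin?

The ratio is simple, so I'm asking whether the denominator really represents unassisted kinesin. HEK293T cells contain MAP7-family proteins, and the 560-residue construct includes the stalk region that binds them. Triton and 300 mM salt release soluble proteins, and an hour on StrepTactin could capture partners along with the motor. Carryover would raise the baseline and understate the effect. If assisted motors landed ten times as often, about 10% of them carrying a partner would nearly double the baseline.

But the motor is overexpressed relative to those partners, the interaction is fairly weak and reversible, and five washes in 1.5 M NaCl both disrupt electrostatic contacts and remove whatever dissociates. Dilution to single-molecule concentrations further discourages binding. I'd expect occupancy far below that level, although a blot for MAP7-family proteins could confirm it.

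Could the preparation alter the motor itself? High salt might inactivate some molecules, but the same inactive fraction enters both chambers and cancels. The 150 mM washes remove the excess salt and further dilute the Triton, while desthiobiotin has no expected effect on motility. GFP and the Strep tag are also common to both conditions.

Then I consider what arrives with MAP7. Its storage salt could change landing rates, but you are matching buffers. It could also reduce motor loss to the glass, though a blocked surface would hardly hide a tenfold effect. Any change in microtubule length is handled by counting per micrometre.

I would report a tenfold increase, from 0.2 to 2 landings per μm per minute, with uncertainty from the three preparations' paired ratios. State the MAP7 concentration, buffer and minimum detectable dwell time. The figure applies to this truncated motor, which lacks the autoinhibitory tail, so a model of full-length kinesin should treat it as an approximation.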